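In capillary-action fine needle aspiration of healthy adult neck lymph nodes, the first flush of the second pass gives more soluble protein signal and closer agreement between donors than the first flush of the first pass. Repeat passes reportedly can look red, so it is tempting to prefer the first pass as cleaner and dismiss the second as blood. That discards the most informative tube.

Ordinary blood carryover is not enough to explain the signal. A needle of finger-prick blood processed the same way gives less signal and, on a broad panel, lacks hundreds of proteins detected in the aspirate. These likely come from the node or its lymph, but leakage from cells damaged by the puncture remains possible, so do not read them as proof of secretion. Absence from diluted blood also does not establish absence from undiluted blood.

By default, make two ultrasound-guided passes into the same node with fresh 23G needles, and assay the first 1 mL PBS flush of the second pass. Later flushes give less signal. A workable recipe is to flush each needle four times with 1 mL of ice-cold PBS into separate tubes, spin at 400 g for 5 minutes, freeze the supernatants separately at −80°C and pool only the cells. As a control, fill an identical needle completely with the same donor's finger-prick blood and process it the same way. Do not attribute a target to the node if it is no higher than in this control.

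The second-pass advantage holds for level Va cervical nodes assayed by Olink. Agreement between donors is weaker for low-abundance proteins, and some proteins are detected only in blood. The advantage is unproven elsewhere, including in diseased nodes or with suction.

In other settings, run a few intended targets on both first flushes and the blood control in three or four donors. If the second pass beats both, use it. If, in every donor, the first pass is as good or better and exceeds blood, use that and skip the extra puncture unless you need the cells.

Whether red and clear aspirates perform equally is unproven, so record the color. Keep the second-pass tube and judge it against matched blood instead of rejecting it for redness alone.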